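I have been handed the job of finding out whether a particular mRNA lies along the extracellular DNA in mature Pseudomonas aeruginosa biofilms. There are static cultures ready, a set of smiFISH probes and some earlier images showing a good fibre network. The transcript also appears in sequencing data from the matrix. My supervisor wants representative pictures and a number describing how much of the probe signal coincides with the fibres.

My instinct is to disturb nothing, but can a probe reach RNA that is already bound to DNA? Mostly it cannot, so an untouched biofilm would probably look negative either way. I need to loosen the fibres without losing them.

I'll run unfixed samples through 0, 0.02, 0.05 and 0.1 mg/mL RNase-free DNase I, buffered with Tris, magnesium and calcium, for 30 minutes at 37°C. Rinsing, formamide equilibration, overnight probing, washing and TOTO-1 staining come afterwards. I'm looking for the gentlest dose that lights up still-connected fibres, probably 0.05 or 0.1 mg/mL. The zero sample preserves their original appearance.

My number will be the Manders coefficient: after thresholding, I divide probe intensity on extracellular DNA by total probe intensity. It describes only what became accessible.

My knockout, scrambled and FLAP-only controls must get matching digestion. RNases won't settle specificity, since this RNA can resist RNase A, and RNase H after DNase can destroy the fibres themselves. Few transcripts have been examined this way, so I'll also check mine against sense-strand probes.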